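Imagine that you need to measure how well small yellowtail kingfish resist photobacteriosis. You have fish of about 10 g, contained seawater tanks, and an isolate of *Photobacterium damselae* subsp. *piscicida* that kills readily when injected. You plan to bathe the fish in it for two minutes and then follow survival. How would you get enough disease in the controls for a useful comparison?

Most people would adjust the concentration, but that is unlikely to help. Although some of these kingfish die after a two-minute bath, survival stays relatively high, with no consistent dose response from 10⁴ to 10⁷ colony-forming units per mL. The bacterium crosses skin and mucus poorly, a step that injection skips. With ethical approval, anesthetize each fish and make one 1–2 mm scalpel cut on the tail before bathing. Mortality then rises with concentration. So cut first, and choose your dose by titrating in cut, unvaccinated fish from the same cohort.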